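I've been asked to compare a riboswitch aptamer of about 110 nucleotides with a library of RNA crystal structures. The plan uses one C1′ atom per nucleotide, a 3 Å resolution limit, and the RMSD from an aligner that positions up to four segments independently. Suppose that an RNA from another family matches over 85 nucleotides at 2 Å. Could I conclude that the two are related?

That number would describe the fit after the candidate had been rearranged to suit the query. When objects are built from a common stock of parts, letting the parts move makes even unrelated objects agree, because the differences lay mostly in how the parts were put together.

This is established for protein domains. For RNA I can only suspect it, although one A-form stem looks much like another. Four movable segments might lay stem on stem while concealing quite different junctions. The 2 Å would then overstate the resemblance, and I could be claiming ancestry for two molecules that merely contain helices.

So I couldn't conclude it yet. I'll let the aligner choose the nucleotide matches, but discard its segment transformations. Returning to the original coordinates, I'll fit all 85 pairs with one rotation and translation, with outlier rejection off, and judge that RMSD together with the match length. Known relatives and unrelated RNAs of similar size will get both treatments. If my suspicion holds, rigid scoring should reject more unrelated RNAs at equal sensitivity, and my candidate must then pass on its rigid score.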